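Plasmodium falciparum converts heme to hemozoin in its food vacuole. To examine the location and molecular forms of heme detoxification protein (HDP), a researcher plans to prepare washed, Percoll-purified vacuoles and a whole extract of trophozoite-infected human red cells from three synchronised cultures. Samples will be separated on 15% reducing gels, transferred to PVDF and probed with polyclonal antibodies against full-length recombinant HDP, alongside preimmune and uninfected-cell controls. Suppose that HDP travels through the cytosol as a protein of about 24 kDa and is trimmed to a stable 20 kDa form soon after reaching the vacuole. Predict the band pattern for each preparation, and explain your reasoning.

I begin with what each sample contains. The whole extract includes the cytosol and the vacuoles, so it holds both HDP in transit and HDP that has arrived. Washing and Percoll purification remove most of the cytosol. Polyclonal antibodies against the full-length protein should recognise both forms, since trimming leaves most of the sequence, and a 15% reducing gel readily separates 24 from 20 kDa.

Could handling create the smaller form? Lysis releases vacuolar proteases, and reducing agent can activate the cysteine proteases among them. To erase the upper band, though, they would have to convert most of the precursor. They work best in acid, so cold, neutral preparation with ordinary inhibitors and prompt heating in SDS makes that unlikely.

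I also wonder what sample buffer does to all the pigment. It releases heme from hemoglobin and some from hemozoin, and heme can react with peroxidase substrates without any antibody. That signal should lie mainly at the dye front or with globin, near 16 kDa and sometimes 32 kDa. It would need to form a band at 20 or 24 kDa to mislead me, and it would then appear on the preimmune blot too. Abundant globin could distort the neighbouring region in the whole extract, but at moderate loading it should not hide the doublet.

I therefore predict one dominant band at about 20 kDa in purified vacuoles, with little or no 24 kDa signal because trimming follows soon after arrival. The whole extract should show both bands, with the 24 kDa form coming from the cytosol and the 20 kDa form from its vacuoles. Their ratio depends on transit time and accumulation, and the stable 20 kDa form will be stronger if transit is brief. Neither band should appear with preimmune serum or in uninfected cells.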